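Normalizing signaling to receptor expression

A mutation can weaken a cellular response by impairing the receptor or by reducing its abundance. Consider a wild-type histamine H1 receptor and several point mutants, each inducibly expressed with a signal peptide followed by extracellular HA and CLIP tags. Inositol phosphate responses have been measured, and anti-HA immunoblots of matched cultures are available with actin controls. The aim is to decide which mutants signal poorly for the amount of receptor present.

The customary calculation divides each response by the actin-normalized HA signal, but that denominator may omit most of the receptor. In this tag configuration, anti-HA can fail to recognize the mature, N-glycosylated species even on denaturing blots. A mutant that matures slowly then appears highly expressed, and its processing defect is mistaken for defective coupling.

Obtain the denominator with a CLIP-reactive anti-SNAP antiserum. For every variant, prepare uninduced cells, induced cells and cells induced in the continuous presence of about 6 µM tunicamycin. Include the parental line. Extract with 1% Triton X-100 and 0.5% deoxycholate plus protease inhibitors, clear, and heat in reducing sample buffer at 60–65 °C, avoiding boiling. Resolve on 4–12% Bis-Tris gels and blot.

Make band assignments with the antiserum, since an antibody that cannot see mature receptor cannot reveal its loss. Genuine bands are missing from the parental lane, and tunicamycin replaces the slower, mature species with a faster one. Where a SNAP-tagged partner is present, use singly expressing cells to exclude overlapping bands.

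From background-subtracted intensities, calculate:

Total = (mature + immature) / actin

Mature fraction = mature / (mature + immature)

Compare responses at similar totals, adjusting induction if necessary, because signaling need not rise in proportion to receptor number. A weak response with a low mature fraction points toward faulty processing. Before concluding that coupling is impaired, check surface expression with a cell-impermeant CLIP substrate, or binding-competent receptor with near-saturating radioligand on membranes.

How widely anti-HA behaves this way is unknown, as the supporting evidence is sparse and qualitative. The existing blots remain usable if both antibodies give the same pattern on the same lysates. Otherwise, replace them, because neither a numerical correction nor enzymatic deglycosylation is an established remedy.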